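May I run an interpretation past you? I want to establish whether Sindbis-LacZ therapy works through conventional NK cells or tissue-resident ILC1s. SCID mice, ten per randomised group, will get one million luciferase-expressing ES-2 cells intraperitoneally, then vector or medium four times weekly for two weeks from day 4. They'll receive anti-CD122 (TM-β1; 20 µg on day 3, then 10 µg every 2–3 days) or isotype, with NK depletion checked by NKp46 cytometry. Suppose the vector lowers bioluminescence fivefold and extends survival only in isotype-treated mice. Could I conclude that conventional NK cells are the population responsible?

If I imagine this conclusion proving wrong despite clean controls, the step I come back to is what the antibody removes. CD122 is the beta chain shared by the IL-2 and IL-15 receptors. Conventional NK cells and ILC1s both express it and depend on IL-15, and SCID mice retain both populations. TM-β1 should therefore deplete or impair both, so I would expect the benefit to disappear whichever one was responsible.

Would the cytometry warn me? Both populations express NKp46, so losing NKp46-positive cells would look like successful NK depletion either way. If I sampled only blood or spleen, I would also learn very little about ILC1s in the peritoneum and omentum, where these tumours grow. The isotype controls for nonspecific antibody effects, but this is an on-target effect on a second population.

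I wonder whether the low dose might spare resident cells. To rescue the interpretation, it would have to leave ILC1s both present and functional through about two weeks of repeated dosing while eliminating NK cells. Tissue depletion can be incomplete, but such clean selectivity seems unlikely, and nothing in the plan would demonstrate it.

So I couldn't conclude that conventional NK cells are responsible. The result would show that the therapy needs a CD122-dependent population, most plausibly NK cells, ILC1s or both, and can work without T or B cells. To separate them, I would stain peritoneal, omental and tumour NKp46-positive cells for CD49a, CD49b, Eomes and CD200R1, with conventional NK cells typically positive for CD49b and Eomes, and ILC1s for CD49a and CD200R1. I would then transfer sorted NK cells or ILC1s into Rag2/Il2rg-deficient hosts, confirm engraftment and ask which restores the vector's benefit. An anti-asialo-GM1 arm could add evidence that NK cells are necessary, but only if that staining showed ILC1s were spared, since it can affect them too.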